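Whenever several users share a fixed supply, a sound one can look faulty because it goes without. Software that grades assembled RNA sequences, for example, distributes sequencing reads among them as evidence. An accurate sequence contained in a longer one can lose all its reads to that neighbour and receive the lowest score, although nothing in it is wrong.

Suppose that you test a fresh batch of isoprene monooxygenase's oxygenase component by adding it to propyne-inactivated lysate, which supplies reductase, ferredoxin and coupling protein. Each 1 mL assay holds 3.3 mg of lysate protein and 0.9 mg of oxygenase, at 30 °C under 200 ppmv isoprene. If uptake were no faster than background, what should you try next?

The lysate's partners are a fixed supply, like the reads, and every oxygenase molecule has a claim on them. Reads merely change owners, but here the total rate can fall, probably because surplus oxygenase ties up partners and fewer complete complexes form. You could discard a good batch, so try less enzyme first: 0.25 mg per mg of lysate protein can already fail.

1. Keep the lysate constant and start at 0.1 mg per mg, or 0.33 mg of oxygenase.
2. Also test one quarter, one half and twice that dose.
3. Add the highest dose to mock-treated lysate and look for inhibition.
4. If rescue still fails, add ferredoxin and coupling protein equimolar with the oxygenase before declaring it inactive.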